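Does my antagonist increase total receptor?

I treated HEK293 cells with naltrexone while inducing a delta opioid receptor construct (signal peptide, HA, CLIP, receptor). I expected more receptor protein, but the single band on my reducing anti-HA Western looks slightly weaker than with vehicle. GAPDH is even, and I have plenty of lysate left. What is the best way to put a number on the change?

Probe your spare lysate with anti-SNAP/CLIP first. Even on denaturing Westerns, anti-HA may miss the abundant mature, N-glycosylated form of this kind of fusion, so improved maturation could look like loss.

Run parental cells too, plus cells kept in roughly 6 µM tunicamycin during the entire induction. The receptor band that tunicamycin replaces with a faster one is mature. Subtract background, calculate (mature + immature) / GAPDH, and divide the naltrexone value by the vehicle value.

This has only been shown for one construct, so compare both antibodies side by side on yours.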